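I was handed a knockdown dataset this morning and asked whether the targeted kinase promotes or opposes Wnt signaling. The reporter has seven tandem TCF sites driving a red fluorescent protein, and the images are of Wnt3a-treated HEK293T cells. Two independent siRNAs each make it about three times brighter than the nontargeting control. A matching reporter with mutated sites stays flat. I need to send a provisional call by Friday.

Most people would call this a candidate inhibitor, and so will I. I would hesitate with multicopy POPTOP in the worm L4 gonad, where brightness can rise with nuclear POP-1 and losing the activator LIT-1 increases it. That setting requires localization and fate data, plus a lit-1 check because labs disagree.

These are human cells, though, which do not signal through the worm's POP-1 export system. I'll subtract background, normalize to the nontargeting wells, summarize across replicates, and report the kinase as a likely negative regulator.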